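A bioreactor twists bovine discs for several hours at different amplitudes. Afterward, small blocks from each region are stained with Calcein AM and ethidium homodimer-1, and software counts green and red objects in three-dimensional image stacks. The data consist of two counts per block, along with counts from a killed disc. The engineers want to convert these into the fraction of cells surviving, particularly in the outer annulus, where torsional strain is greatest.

Each count arises when a dye reaches a cell and makes it visible. Let a block contain L live and D dead cells, detected with probabilities p and q. Then green = pL and red = qD, so

apparent viability = 100 × pL/(pL + qD).

For a mixed population, this is correct only when p = q. In outer annulus, even in small blocks, p can approach zero while q stays high, probably because Calcein AM penetrates poorly. Tissue that is about 90% alive can thus read around 3%.

In killed tissue, L = 0, so p vanishes from the equation and cannot be tested. Testing it requires fresh, live tissue, and because p depends on the matrix, every region needs its own control.

To raise p, incubate 3–5 mm blocks in 1 mg/mL Collagenase P for 1 hour at 37°C before staining. Interpret torsion effects only once all fresh regions exceed roughly 85% and killed tissue reads near zero.

Finally, digestion must leave D unchanged. Support for this is limited, so compare red counts in killed blocks with and without it.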